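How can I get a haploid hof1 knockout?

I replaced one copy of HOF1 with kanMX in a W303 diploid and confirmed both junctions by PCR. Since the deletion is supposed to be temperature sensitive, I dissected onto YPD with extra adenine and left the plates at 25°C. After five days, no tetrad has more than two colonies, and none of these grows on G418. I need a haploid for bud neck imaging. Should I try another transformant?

Dissect the same diploid directly onto synthetic complete glucose plates, still at 25°C. The temperature that W303 hof1Δ spores tolerate depends on the medium: at 25°C they die on YPD, even with extra adenine, whereas most grow on synthetic medium. Include all supplements, making sure of adenine, tryptophan, leucine, histidine and uracil. Allow roughly four to seven days, and expect small mutant colonies. Patch, score and grow them on synthetic medium at 25°C too, because YPD also harms established mutants. The mechanism is unknown, so compare both media before extending this to other strains.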